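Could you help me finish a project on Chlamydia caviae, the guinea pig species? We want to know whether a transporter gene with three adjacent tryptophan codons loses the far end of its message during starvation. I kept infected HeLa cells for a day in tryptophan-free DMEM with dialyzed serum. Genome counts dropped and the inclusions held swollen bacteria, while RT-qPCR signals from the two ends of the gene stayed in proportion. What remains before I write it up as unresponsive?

Your only means of removing tryptophan was the medium, and host cells may still provide some. In C. trachomatis L2, that treatment can give persistence and around 100-fold trpRBA induction while missing the ytgCR polarity, or downstream RNA loss, that harsher depletion causes. Swollen bacteria therefore cannot certify your negative. The evidence is narrow, so check it in your species.

Run three arms: replete, tryptophan-free with vehicle, and tryptophan-free with indolmycin to inhibit tRNA charging. Borrow 120 µM at 8–28 hours after infection as a starting point. Confirm with interferon-gamma titrated in human cells.

Above all, establish a positive control for polarity. Look for ytgD:ytgA falling against replete cultures, and process L2 alongside, since C. caviae may behave differently. Use the shortest exposure that moves this control.

Then compare 2^(Ct5′ − Ct3′) across arms, with 95–105% efficient assays bracketing your three codons and similarly spaced assays in a tryptophan-free gene. If the control shifts and your transporter stays flat under indolmycin, report that negative. Three consecutive tryptophan codons do not always cause polarity.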